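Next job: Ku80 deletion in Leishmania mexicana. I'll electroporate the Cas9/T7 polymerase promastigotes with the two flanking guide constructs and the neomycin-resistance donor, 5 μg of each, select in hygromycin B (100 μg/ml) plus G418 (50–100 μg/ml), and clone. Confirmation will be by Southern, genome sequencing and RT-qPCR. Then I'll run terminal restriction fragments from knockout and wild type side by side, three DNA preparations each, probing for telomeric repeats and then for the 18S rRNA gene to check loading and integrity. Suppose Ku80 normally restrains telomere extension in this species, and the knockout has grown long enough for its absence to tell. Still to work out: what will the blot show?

The obvious expectation is longer telomeres in the knockout, so its telomeric smear should move up the gel.

Could the engineering produce that shift by itself? Cas9, electroporation or selection would have to cause sustained lengthening across many chromosome ends. The guides are transient and target the Ku80 flanks, and an occasional off-target cut would affect one locus, which sequencing should reveal if it leaves a lesion. Electroporation is brief, and neither drug targets telomere maintenance. Culture and cloning can shift lengths somewhat, but are unlikely to mask or mimic continued extension after a restraint on every telomere has been removed.

The expectation therefore holds. All three knockout preparations should show terminal fragments of greater average length than wild type, probably as a broader smear with more telomeric signal per unit of DNA. The 18S probe should give intact bands of the same size and similar intensity in both, showing comparable loading and DNA quality. The blot will show telomere elongation following loss of Ku80.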